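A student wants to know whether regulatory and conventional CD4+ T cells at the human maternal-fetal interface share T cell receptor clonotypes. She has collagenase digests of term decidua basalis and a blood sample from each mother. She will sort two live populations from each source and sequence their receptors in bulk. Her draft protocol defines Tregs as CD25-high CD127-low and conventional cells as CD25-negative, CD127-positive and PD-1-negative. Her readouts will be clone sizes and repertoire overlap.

**Question 1. Which cells would be missing from her repertoires?**

She would miss the decidual Tregs that carry CD127, along with any clones concentrated among them. She would also miss many activated conventional cells. Most decidual CD4+ cells have an effector phenotype, and PD-1 increases on both lineages there. Although PD-1-high FOXP3-negative cells have been labelled regulatory, they look like expanded conventional effectors. Her draft could therefore understate conventional clonal expansion.

**Question 2. How should she rewrite the sort?**

1. She should add CD26 and display it against CD25 for live CD4+ T cells.
2. Her decidual Treg gate should be CD25-high CD26-low, with no CD127 requirement.
3. Her conventional gate should span CD25-low/intermediate cells and stop short of the Treg boundary. Most will be CD26-positive.
4. She may record CD127, PD-1 and TIGIT, but should reject no decidual cell because of them.
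5. In blood, she should retain CD25-high CD127-low for Tregs and use CD25-low CD127-positive for conventional cells.

**Question 3. How can she tell whether the new gates work?**

Support for them is thin and findings vary between laboratories, so she needs her own check. She should apply the surface panel to a spare portion of the same digest, then fix it and stain for FOXP3 and Helios. After overlaying double-positive cells on the CD25/CD26 and CD25/CD127 plots, she calculates two ratios for each gate:

- Purity = double-positive cells inside the gate / all cells inside the gate.
- Recovery = double-positive cells inside the gate / all double-positive CD4+ cells.

Both should guide her boundaries across several donors, because a very pure gate can still miss many Tregs. Finally, she should repeat the stain on samples of both sorted fractions. The sort only enriches Tregs, and stray conventional cells could create apparent clonotype sharing.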